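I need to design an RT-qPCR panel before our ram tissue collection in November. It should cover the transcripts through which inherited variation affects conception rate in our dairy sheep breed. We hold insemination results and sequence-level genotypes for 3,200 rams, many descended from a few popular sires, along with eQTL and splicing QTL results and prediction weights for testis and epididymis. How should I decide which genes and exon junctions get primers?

Let recessive evidence into the target selection, since additive coding keeps only about a third of the chi-square signal from a recessive allele at 20% frequency. Alongside your additive mixed model, test each homozygote against the other two genotypes. Retain the smaller recessive P value per variant, with effects oriented to the alternate allele. If peaks strengthen, feed these unfiltered statistics into S-PrediXcan and colocalization, leaving the dosage weights unchanged, as both track the same haplotype. Gene P values will be approximate, so inspect off-peak inflation and target only significant genes and junctions with PP.H4 above 0.8.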